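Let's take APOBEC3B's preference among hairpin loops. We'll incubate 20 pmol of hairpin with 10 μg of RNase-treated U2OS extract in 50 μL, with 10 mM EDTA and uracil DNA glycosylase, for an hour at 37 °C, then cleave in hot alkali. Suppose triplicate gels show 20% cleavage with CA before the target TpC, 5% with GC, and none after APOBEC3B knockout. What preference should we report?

The knockout tells us that cleavage depends on APOBEC3B, and EDTA suppresses most nucleases. Could another extract protein create the difference by hiding the GC hairpin? It would have to sequester roughly three quarters of that substrate, or 15 pmol, while sparing the CA version. For a 50 kDa protein binding one hairpin, that is about 0.75 μg, over 7% of the extract, which is implausibly abundant for such a selective binder. Both conversions are also low enough to approximate relative rates, so we can divide 20% by 5%. We should report a roughly fourfold preference of APOBEC3B for CA over GC before the target TpC in these hairpins.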